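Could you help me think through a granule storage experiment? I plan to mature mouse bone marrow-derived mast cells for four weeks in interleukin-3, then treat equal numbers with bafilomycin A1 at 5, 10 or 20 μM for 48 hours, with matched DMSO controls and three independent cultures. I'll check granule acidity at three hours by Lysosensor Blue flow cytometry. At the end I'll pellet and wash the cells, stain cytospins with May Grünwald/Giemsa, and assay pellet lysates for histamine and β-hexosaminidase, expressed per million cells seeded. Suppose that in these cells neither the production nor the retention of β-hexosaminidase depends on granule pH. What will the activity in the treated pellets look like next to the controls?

Let's follow the enzyme from granule to final number. We have assumed that raising granule pH changes neither its production nor its retention, so a healthy treated cell should hold a normal amount. To be counted, though, that cell must remain intact for 48 hours and survive pelleting and washing.

Bafilomycin A1 blocks the vacuolar proton pump at low nanomolar concentrations. We are using 5 to 20 μM, roughly a thousand times more, for two days. Prolonged pump inhibition promotes apoptosis, and such doses can also damage mitochondria, so substantial death is likely. Dying cells leak enzyme or fragment, and we discard that material with the supernatant. Dividing by cells seeded leaves the loss uncorrected: losing half the cells roughly halves the result. DMSO controls won't share this toxicity, and Lysosensor at three hours says little about later survival.

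We should therefore expect markedly lower β-hexosaminidase activity in treated pellets, possibly very low at all three doses, through cell loss that mimics a storage defect. Histamine and cytospins will be confounded too. Let's titrate around 5 to 20 nM, confirm deacidification and 48-hour viability, assay the supernatants, and normalise to viable cells recovered. At a tolerated dose, activity should then match controls.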